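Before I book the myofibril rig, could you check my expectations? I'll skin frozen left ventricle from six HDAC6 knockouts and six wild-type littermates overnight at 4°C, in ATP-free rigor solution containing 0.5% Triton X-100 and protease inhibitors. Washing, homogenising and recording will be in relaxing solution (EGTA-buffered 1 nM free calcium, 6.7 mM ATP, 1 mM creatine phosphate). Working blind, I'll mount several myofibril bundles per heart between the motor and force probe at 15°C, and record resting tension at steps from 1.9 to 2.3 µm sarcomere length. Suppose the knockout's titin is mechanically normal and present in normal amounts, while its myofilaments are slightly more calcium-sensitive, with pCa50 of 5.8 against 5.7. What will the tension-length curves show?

The ATP-free skinning catches my eye, because myosin will be locked onto actin overnight, and any bridges that persisted would add stiffness that looks like titin's. Would they persist, though? Rigor heads let go as soon as they bind MgATP, and you wash, homogenise and record in 6.7 mM ATP. It diffuses across a bundle a few micrometres wide in well under a second, and relaxed myofibrils at 15°C consume very little, so the modest creatine phosphate is no limitation. The rigor will be long gone.

Could the knockout's extra calcium sensitivity recruit new bridges? Its half-activation moves from about 2.0 to 1.6 µM, and at 1 nM you're more than a thousandfold below either. The thin filaments stay off in both genotypes.

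That leaves you measuring essentially titin, which you've supposed is normal. The curves should overlap within heart-to-heart scatter, with tension per cross-sectional area near zero at 1.9 µm and rising progressively towards 2.3 µm. The pCa50 shift would show up only at partially activating calcium.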